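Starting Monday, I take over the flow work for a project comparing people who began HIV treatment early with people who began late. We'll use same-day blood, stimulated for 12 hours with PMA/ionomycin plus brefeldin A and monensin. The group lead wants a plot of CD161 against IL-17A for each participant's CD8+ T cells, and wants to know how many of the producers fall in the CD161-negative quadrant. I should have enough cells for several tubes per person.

A quick plot would invite us to say that every producer in that quadrant came from a CD161-negative cell. I can't assume that. This stimulation cuts the fraction staining for surface CD161, so some may have been positive when the blood was drawn.

Putting anti-CD161 in after permeabilization turns up more positive cells, including IL-17A producers. That's known for fresh samples from treated patients like ours, but on very little evidence. Perhaps the protein is internalized, or perhaps the antibody is finding stored or trapped protein, or just sticking. Above all, then, I need a side-by-side test.

I'll halve both the stimulated and the unstimulated cells from the same participant. Everything gets a viability dye and surface CD3 and CD8, and one half of each culture gets anti-CD161 clone DX12 now. Next I'll fix and permeabilize with the Foxp3/transcription factor buffers, and then block Fc receptors. The remaining halves get their DX12 at this point. All tubes get anti-IL-17A, for which 30 minutes at 4°C away from light will do. After two washes in permeabilization buffer, I'll acquire.

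Fluorescence-minus-one tubes will set my gates. They can't tell me whether binding is specific, so I'll also make sure that cells which should lack CD161 still read negative. IL-17A stays in the panel regardless, since blood CD161+ frequency won't tell me how many cells make it.

Then I'll set each stimulated tube against its identically stained unstimulated partner. If surface frequency is preserved, I have no reason to change. If it drops, and late addition brings signal back and narrows the difference with clean negatives, I'll adopt it and label the axis combined surface and intracellular CD161. Rising negatives or an undiminished difference will mean measuring CD161 before stimulation. And if the lead's question is which producers were negative to begin with, I'll sort on CD161 first and stimulate the fractions separately.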